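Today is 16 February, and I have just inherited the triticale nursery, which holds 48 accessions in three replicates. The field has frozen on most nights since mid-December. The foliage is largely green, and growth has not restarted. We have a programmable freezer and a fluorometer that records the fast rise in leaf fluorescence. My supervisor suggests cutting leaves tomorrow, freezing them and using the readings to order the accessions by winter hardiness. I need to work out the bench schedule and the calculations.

The collection date matters most, so I will settle that first. Leaf readings track survival poorly when triticale has only just hardened or has been hardened in a chamber above freezing. Our plants have had two months of real frost and are still dormant. Tomorrow is therefore fine, and I can proceed as suggested.

1. I will collect about ten visibly undamaged leaves per accession, spread across the replicates, and bag them with ice to start freezing.
2. I will cool them in darkness from 0 to −18 °C at 1.5 °C per hour, hold for four hours, and rewarm at the same rate to 2 °C. That means booking the freezer for about 30 hours.
3. After 30 minutes of dark adaptation at room temperature, I will apply a saturating pulse and record initial fluorescence Fo, F300 at 300 µs, FJ at 2 ms and the maximum Fm.
4. For each leaf, I will calculate φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo).
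5. I will rank accession means for trapping, φPo × Fo; electron transport, φPo × (1 − VJ) × Fo; and the two reaction-center densities, φPo × (VJ/Mo) × Fo and φPo × (VJ/Mo) × Fm. Higher values mean hardier plants.
6. For routine quality control, I will correlate all four with dissipation, Fo minus trapping, across accessions. I expect roughly −0.4 to −0.8.
7. If that holds, I will correlate them with transport per reaction center, (Mo/VJ)(1 − VJ), expecting above about 0.7. No relationship would warn of field damage without necessarily spoiling the ranking.

Those two checks were devised after the fact, so accessions we intend to keep will also get a whole-plant regrowth test. I will label the bags this afternoon.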